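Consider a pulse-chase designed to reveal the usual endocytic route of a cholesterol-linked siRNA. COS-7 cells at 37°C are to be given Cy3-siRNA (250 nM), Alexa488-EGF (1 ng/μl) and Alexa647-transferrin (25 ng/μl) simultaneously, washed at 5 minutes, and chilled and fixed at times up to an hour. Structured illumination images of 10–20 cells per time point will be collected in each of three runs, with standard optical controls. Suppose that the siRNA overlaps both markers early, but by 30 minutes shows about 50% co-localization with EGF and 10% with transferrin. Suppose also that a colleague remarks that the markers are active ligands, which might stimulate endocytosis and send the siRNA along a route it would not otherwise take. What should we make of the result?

Let's ask what each addition does besides its intended job. Transferrin at 25 μg/ml is roughly 300 nM, enough to saturate its receptor, but that receptor cycles constitutively, and loading it is unlikely to redirect other cargo. EGF deserves more thought. At 1 μg/ml it is a saturating signalling dose, and can trigger ruffling and macropinocytosis within minutes. We could therefore get more siRNA uptake, some of it through an extra entrance.

Would that change the destination? These entry routes largely converge on early endosomes, where transferrin is withdrawn into recycling tubules and retained material moves towards late endosomes. EGF's receptor is selected for degradation through its own ubiquitination, and we have no reason to think the siRNA binds it. To reverse our reading, EGF would have to turn a mostly recycled siRNA into a mostly retained one. That is a much larger effect than increasing uptake, and endosomes mature and retain cargo without any added EGF.

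We should also consider the labels and handling. Cy3 adds some membrane affinity, but little beside cholesterol. Washing may leave membrane-bound siRNA that enters late, blurring the timing, while chilling stops traffic and fixation may lose some siRNA. None readily creates a fivefold preference for EGF compartments. The chase does let transferrin leave the cell, however, so the 10% cannot tell us how much siRNA was recycled. The sustained EGF overlap is our stronger evidence.

We should read the result as siRNA passing through shared early endosomes, with much of the retained pool then following EGF towards late endosomes and lysosomes. That is probably its usual itinerary, although it does not establish the entry mechanism, and the exact 50% may depend on stimulation. If we need those details, we can compare siRNA with and without EGF, using EEA1 and LAMP1 staining after fixation.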